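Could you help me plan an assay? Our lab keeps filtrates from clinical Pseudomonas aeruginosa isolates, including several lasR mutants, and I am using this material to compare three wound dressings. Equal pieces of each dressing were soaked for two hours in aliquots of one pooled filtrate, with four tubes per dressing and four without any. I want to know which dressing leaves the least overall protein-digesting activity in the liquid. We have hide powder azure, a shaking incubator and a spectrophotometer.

Hide powder azure suits this job. It causes trouble when it is used to decide whether an isolate has lost LasR-regulated proteases, because some lasR mutants digest it much as their parents do. That decision needs casein and elastin. Your tubes all started with the same pooled filtrate, however, and you are asking about bulk proteolysis. No isolate is being classified, so go ahead with the ordinary assay.

1. Recover the liquid from each tube, note its volume, and spin out any fibres. Keep the samples on ice, and thaw any frozen aliquots only once.
2. Prepare a sterile medium blank and a portion of filtrate heated at 95°C for 10 minutes. Also soak each dressing in sterile medium to see whether it releases anything that affects the reading.
3. As starting conditions, combine 100 µL of sample with 10 mg of hide powder azure and 900 µL of 100 mM Tris with 1 mM CaCl₂ at pH 7.5. Shake at 37°C.
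4. Try twofold dilutions of untreated filtrate first. Begin with an hour's incubation and adjust it until the undiluted sample gives a clear signal below the plateau. This matters most, since exhausted substrate would make different dressings look alike.
5. Run all samples for that time alongside a fresh dilution series. Chill, centrifuge, and read the supernatants at 595 nm.
6. Subtract the appropriate blanks and convert absorbance to relative activity using the dilution curve.
7. Calculate the percentage remaining as 100 × activity with dressing ÷ mean activity without dressing. Compare dressings using the soaking tubes as your replicates.

Report the result as residual hide-degrading activity, with the scatter among tubes. The dressing with the lowest value leaves the least activity per volume of liquid, provided its advantage is larger than the uncertainty.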